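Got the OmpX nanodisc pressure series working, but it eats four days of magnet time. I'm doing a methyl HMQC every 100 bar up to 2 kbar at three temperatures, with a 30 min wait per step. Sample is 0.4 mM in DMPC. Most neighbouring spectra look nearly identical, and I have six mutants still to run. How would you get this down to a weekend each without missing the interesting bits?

I'd go to 250 bar steps, shorten the wait and put extra points around the lipid transition. Nine pressures, four extras and a return to 1 bar make 42 spectra over three temperatures. With 10 min waits and the hour per spectrum your timings imply, that is about 49 hours.

Place the extras using your existing series. Plot shifts and intensities against pressure, including the lipid chain signals, then check that the thinned data give the same breaks and midpoints. Pure DMPC melts near 24 °C, rising roughly 20 °C per kbar, but OmpX disorders nearby lipids and delays gelling by roughly 600 bar in 10 nm discs. So look for a broad transition around 600 bar at 25 °C and 1.2 kbar at 35 °C. Much colder or warmer, you may see no clear one.

Test the wait once by repeating proton 1Ds after a pressure step until the lipid and protein methyl signals settle. Do this within the transition too, and keep 30 min there if needed. If your weakest useful peaks allow it, halving the scans saves another 21 hours for about 30% less signal-to-noise.

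Mutants may change at other pressures, so run the coarse grid upwards, with a 1D at each point, and fill in on the way down wherever neighbours differ. Repeat one pressure to check for hysteresis. If time is still tight, screen all six at the most informative temperature and complete only those that differ from wild type.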